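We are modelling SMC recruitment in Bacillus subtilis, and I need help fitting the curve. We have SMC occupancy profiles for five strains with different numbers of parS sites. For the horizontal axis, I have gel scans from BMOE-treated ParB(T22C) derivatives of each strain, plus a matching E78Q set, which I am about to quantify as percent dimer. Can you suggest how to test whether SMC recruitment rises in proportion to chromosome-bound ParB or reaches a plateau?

Replace the horizontal axis before fitting, because neither gel set measures bound ParB. With normal hydrolysis, much of the localized protein apparently has an open gate, so your values would cluster near zero. E78Q closes largely without parS, so its values would cluster high. Either could manufacture a steep response or apparent threshold.

1. Grow the hydrolysis-proficient strains exactly as for the SMC profiles, and include a strain lacking parS.
2. Perform anti-ParB ChIP-qPCR, measuring recovery relative to input at each site, its flanks and a distant locus.
3. Obtain totals by ChIP-seq, ideally with a spike-in. Subtract the parS-free background and integrate each complete enriched region, using the observed widths.
4. Check the ranking against the fraction of fluorescent ParB in foci.
5. With this relative occupancy as x and baseline-subtracted SMC signal as y, compare y = ax with y = Mx/(K + x), allowing for replicate error on both axes.

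Five strains may constrain a plateau poorly, so report the uncertainty, and express K in relative units.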